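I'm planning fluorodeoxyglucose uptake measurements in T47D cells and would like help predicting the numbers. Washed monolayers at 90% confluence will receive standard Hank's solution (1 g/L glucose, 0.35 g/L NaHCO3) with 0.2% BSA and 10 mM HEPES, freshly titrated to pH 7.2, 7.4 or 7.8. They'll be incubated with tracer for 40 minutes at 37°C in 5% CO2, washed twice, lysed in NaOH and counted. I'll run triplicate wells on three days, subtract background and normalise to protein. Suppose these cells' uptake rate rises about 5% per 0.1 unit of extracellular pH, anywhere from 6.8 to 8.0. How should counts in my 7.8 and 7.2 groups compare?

Expect the 7.8 group to be only roughly 10–20% higher, well short of the 30–34% that a sustained 0.6-unit difference would give.

Your solutions won't hold their pH in 5% CO2. This Hank's contains about 4.2 mM bicarbonate, which alone would settle near pH 6.65, and 10 mM HEPES only partly resists the incoming CO2. Allowing for both buffers, I estimate that the 7.8 solution heads towards 6.95 and the 7.2 solution towards 6.8. That gap is worth only about 8% in uptake. A shallow layer takes up CO2 over minutes to tens of minutes, so much of the drift happens during your incubation, with cellular acid adding a little. The exact ratio will depend on liquid depth and how quickly the gap closes.

To test the intended values, incubate at 37°C in air, using bicarbonate-free saline with 20–25 mM HEPES titrated at that temperature, and measure the final pH in spare wells. You should then see about 1.3 times the counts at 7.8.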